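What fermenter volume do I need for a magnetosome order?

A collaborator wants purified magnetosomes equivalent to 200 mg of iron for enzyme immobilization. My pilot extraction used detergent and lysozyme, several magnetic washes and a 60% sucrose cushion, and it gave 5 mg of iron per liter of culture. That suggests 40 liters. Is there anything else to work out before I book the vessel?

Yes, check the pilot for surviving cells, or you could fall short. They can persist through that cleanup, and with magnetite making up just 25–45% of their iron, incomplete lysis flatters your yield. At 90% lysis, the reading could be 25–45% high, meaning you would need about 50–58 liters.

That range is theoretical, so test it. Count cells before and after lysis with a permeant DNA stain. If any persist in the product, add thorough mechanical disruption, repurify, verify their absence by electron microscopy, and remeasure iron. Size the run from that result, using the revised process.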